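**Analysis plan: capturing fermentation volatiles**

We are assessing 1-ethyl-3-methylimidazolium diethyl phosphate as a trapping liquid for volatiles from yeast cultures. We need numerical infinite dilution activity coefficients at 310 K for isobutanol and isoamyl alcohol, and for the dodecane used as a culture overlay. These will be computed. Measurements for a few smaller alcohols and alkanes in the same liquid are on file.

Start COSMO-RS at BP-SVP-AM1 for dodecane and at BP-TZVPD-FINE for the alcohols. Using FINE throughout risks an alkane value an order of magnitude too large. Standard BP-TZVP tends to overpredict alcohols and underpredict alkanes, for which BP-SVP-AM1 is also low but nearer.

This assignment is only an assumption for an imidazolium cation, and laboratories disagree about it. Verify it by calculating the compounds on file at all three levels, counting each ion pair as one molecule. For alcohols and alkanes separately, adopt the level minimizing the root mean square of ln(predicted/measured).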